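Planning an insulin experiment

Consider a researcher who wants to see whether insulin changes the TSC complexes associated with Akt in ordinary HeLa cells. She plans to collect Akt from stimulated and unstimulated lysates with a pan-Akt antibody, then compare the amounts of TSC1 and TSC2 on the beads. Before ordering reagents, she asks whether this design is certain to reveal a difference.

She has good reason to expect one. In HeLa cells, insulin cuts the TSC1 bound to Akt by about half while the bound TSC2 stays level. The response requires CBAP, which her cells retain. No individual blot is guaranteed, but her design measures an established effect in a cell line where it occurs.

She should starve the cells for 24 hours, apply 1 μM insulin for 15 minutes, and lyse in 1% Triton X-100 with 1% deoxycholate. Alongside an IgG control, she should probe the pan-Akt eluates for Akt, TSC2 and TSC1. A lower TSC1/TSC2 ratio with constant TSC2/Akt means that the recovered pool has changed composition. A parallel drop in both subunits means less binding.

Using a TSC subunit as bait would be riskier, since that approach misses the change caused by CBAP loss in Jurkat cells. Whether it also misses the insulin response is unsettled, so a TSC2 pulldown is worth adding if she has spare lysate. She should keep pan-Akt as her main bait and plan enough replicates to resolve a twofold difference.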